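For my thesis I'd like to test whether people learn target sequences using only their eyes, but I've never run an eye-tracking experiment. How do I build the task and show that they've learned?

I'd build a saccadic serial reaction time task in PsychoPy. Show a dot at one of four positions in a diamond, about 8 degrees from centre. Once gaze has stayed within 2 degrees for 100 ms, remove it, wait 500 ms and show the next. Use a chin rest, sample at 500 Hz or more, and check calibration between blocks.

Train eight 96-trial blocks of a twelve-item second-order conditional sequence, where two locations predict the next. Follow with a nonrepeating block matched for locations and transitions, then the original again. If you use a second repeating sequence instead, also score its first two cycles separately, since people can adapt quickly enough to dilute the block average.

Learning shows as slower saccades and fewer correct anticipations than in the neighbouring blocks. Keep saccades launched before onset or within 80 ms, scoring them as predictions.

Pilot five people, plan on roughly 30, and finish with a generation test for awareness.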